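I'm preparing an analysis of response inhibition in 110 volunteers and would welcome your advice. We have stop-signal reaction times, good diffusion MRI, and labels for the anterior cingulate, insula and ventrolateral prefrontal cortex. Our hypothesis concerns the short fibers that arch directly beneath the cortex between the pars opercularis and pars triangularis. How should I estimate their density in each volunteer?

The usual approach is probabilistic, anatomically constrained tracking, whose flaw is that dominant bundles can divert streamlines from weaker crossing routes. That affects cingulate fibers traveling laterally through deep frontal white matter. Your fibers link neighboring gyri superficially and never enter that crossing, so use the ordinary method without reweighting orientations. Seed the gray–white interface of both gyri, keep short streamlines joining them, and hold settings constant across volunteers. Inspect the arches, normalize counts by the number of seeds, and relate those values to stopping times.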